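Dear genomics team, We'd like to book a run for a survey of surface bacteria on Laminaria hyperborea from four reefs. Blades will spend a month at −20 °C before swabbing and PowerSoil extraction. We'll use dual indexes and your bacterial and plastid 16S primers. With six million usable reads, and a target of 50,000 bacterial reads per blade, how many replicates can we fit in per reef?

Simple division gives thirty, but it assumes that everything counted is something you want. Where material is wiped from a host bearing the same marker, damaged host cells probably add their own copies, which take a share of the total. In your survey these would come from kelp chloroplasts. Thirty blades per reef would all fall short, and topping up would cost another run.

You can reduce that share before fixing the design. Washing can give fewer chloroplast reads than swabbing, frozen blades included. Agitate pieces for two hours at 25 °C in sterile phosphate-buffered saline containing 1% detergent–enzyme biofilm remover. Clear the wash at 300 × g for 15 minutes, then harvest its bacteria at 10,000 × g for 10 minutes. We suggest QIAamp Fast DNA Stool, because bead-beating soil kits tend to raise chloroplast carryover, and kelp DNA needs to be inhibitor-free more than plentiful.

Washed kelp typically gives 5–10% chloroplast reads. At 10%, each blade needs about 55,600 total reads, allowing 26 per reef with room for blanks. Send three pilot washes to confirm that fraction before collecting.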